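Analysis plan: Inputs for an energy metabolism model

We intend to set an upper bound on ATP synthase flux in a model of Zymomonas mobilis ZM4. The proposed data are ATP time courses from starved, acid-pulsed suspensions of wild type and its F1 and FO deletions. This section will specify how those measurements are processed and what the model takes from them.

Background handling. We will not derive capacity from a wild-type-minus-mutant difference. The starved F1 deletion has no acid-induced rise, but its fold response to glucose is also weak, although that response requires no synthase. Its trace therefore cannot be assumed to represent normal ATP production by other routes. The FO deletion responds to glucose and, for reasons unknown, to acid, so deducting it could also distort the bound.

Controls. All strains will undergo three hours of starvation at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate. Matched aliquots will receive acid or 5 mM glucose. We will compare absolute ATP per biomass before and after glucose, classing a mutant as an impaired blank if it rises by less, and to a lower level, than wild type. A normal result will not license subtraction.

Use in the model. Acid responses will be reported as net whole-cell changes for each strain. A rise that is absent without F1 will be cited as consistent with synthase activity, and synthase capacity will remain a free parameter.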